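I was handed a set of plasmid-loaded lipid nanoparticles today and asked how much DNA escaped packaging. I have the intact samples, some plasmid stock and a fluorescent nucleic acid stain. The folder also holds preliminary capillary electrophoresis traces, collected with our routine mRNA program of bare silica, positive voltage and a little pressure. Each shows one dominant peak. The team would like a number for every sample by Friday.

A quick report of complete encapsulation could miss free DNA hidden inside that dominant peak. Calling the whole peak free DNA would overstate it, because the particles stain too. Our program resolves free mRNA, but plasmid moves alongside the particles, so I need new runs.

I will coat the capillary with a dynamic neutral coating to suppress electroosmotic flow, then start at −10 kV with 0.6 psi forward pressure. Free plasmid should emerge well before the particles. Before measuring it against standards, I will check that added plasmid enlarges that early peak.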